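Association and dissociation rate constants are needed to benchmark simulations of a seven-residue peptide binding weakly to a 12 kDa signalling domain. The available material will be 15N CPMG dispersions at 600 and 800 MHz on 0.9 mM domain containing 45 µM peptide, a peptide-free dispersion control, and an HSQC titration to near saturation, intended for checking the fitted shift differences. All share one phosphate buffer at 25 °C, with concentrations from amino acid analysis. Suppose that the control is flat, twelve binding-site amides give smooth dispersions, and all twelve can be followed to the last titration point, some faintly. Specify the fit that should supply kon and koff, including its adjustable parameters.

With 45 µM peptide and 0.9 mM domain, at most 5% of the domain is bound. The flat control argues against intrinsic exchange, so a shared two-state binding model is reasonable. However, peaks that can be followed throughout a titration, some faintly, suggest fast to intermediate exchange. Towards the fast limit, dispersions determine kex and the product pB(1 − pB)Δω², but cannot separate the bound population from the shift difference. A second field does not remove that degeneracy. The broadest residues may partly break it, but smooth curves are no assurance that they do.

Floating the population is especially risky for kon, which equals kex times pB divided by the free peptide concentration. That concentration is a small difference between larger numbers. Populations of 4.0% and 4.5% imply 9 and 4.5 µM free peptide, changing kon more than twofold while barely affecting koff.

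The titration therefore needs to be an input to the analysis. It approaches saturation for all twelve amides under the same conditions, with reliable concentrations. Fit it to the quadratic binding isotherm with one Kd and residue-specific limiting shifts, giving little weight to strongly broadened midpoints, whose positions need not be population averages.

That fixes the population, but can the free and bound states share one R2? Seven residues add little mass, so peaks should largely recover as binding saturates, yet some are faint at the last point. Residual binding exchange could explain that, and so could motion within the complex. The description alone cannot distinguish them.

Limited experimental evidence suggests that even a short, weakly bound peptide can raise the bound R2 far beyond what its mass suggests, and an equal-R2 fit can conceal this while returning correct shift differences. To see whether that applies here, compare the endpoint linewidths with those predicted from binding exchange alone. Any excess should fall at residues with large fitted bound R2 values.

Fit all twelve amides at both fields with the two-state Bloch–McConnell equations, fixing pB from the titration Kd and the totals of 0.9 mM domain and 45 µM peptide. Adjust one shared kex, one |Δω| in ppm per residue, and separate free and bound R2 values for each residue at each field. Report koff as (1 − pB)kex and kon as koff/Kd, propagating the Kd and concentration uncertainties.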